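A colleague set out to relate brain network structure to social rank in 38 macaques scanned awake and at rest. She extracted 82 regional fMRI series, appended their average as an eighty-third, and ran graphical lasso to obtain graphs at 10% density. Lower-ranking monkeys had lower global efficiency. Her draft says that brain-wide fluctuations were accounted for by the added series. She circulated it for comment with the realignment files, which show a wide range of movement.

Data like these arise from neural activity mixed with artifacts, and an awake animal's movements can change the signal in many regions at once. Restless and calm monkeys can therefore yield different graphs even when their brains are organized alike.

The added series should not be trusted to prevent this. In graphical lasso, a global node tends to leave motion's relationship with graph metrics as it was, while regression ahead of fitting weakens it. Shrinkage of that node's edges is a possible but unconfirmed reason. Her 10% graphs also sit in the vulnerable band of about 5–25%, above which motion effects become scarce.

She should rebuild the analysis, first removing drift, white matter and cerebrospinal fluid signals, and 24 movement terms: six realignment estimates, their preceding values, and squares of all twelve. Neither this nor frame censoring finishes the job.

The essential revision is to fit x = a + b·g + e region by region, taking g as the global average, and estimate networks from the 82 residuals. A parallel analysis should omit this step, which can bias group contrasts and, in full-correlation networks, relocate hubs.

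For both analyses, she should adjust penalties per monkey to obtain equal densities over roughly 2–50%. Equal density is no protection in itself, so she should correlate each metric with mean framewise displacement throughout, testing the difference between analyses with a paired bootstrap over animals. She can also inspect her original fits to see whether node 83 had edges or changed any others.

The final model is efficiency ~ rank + mean displacement + mean connectivity, the last being an animal's average correlation over all region pairs. Edge-level adjustment is less effective and adds nothing clear on top. Should rank track restlessness, this model may discard genuine effects, and residual motion associations need not be wholly artifact.

Evidence for this advice is slim and human, so the draft should show those checks.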